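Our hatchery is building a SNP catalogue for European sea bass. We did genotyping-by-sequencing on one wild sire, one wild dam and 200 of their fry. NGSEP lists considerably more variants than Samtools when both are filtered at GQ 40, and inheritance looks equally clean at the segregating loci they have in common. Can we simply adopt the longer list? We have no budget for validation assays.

First find out whether the extra variants segregate. An allele carried by either parent should reach about half the fry or more. A variant seen in a handful is probably an invariant locus with miscalled heterozygotes, which your check of common loci would miss.

Take each full list and discard repeats, fixed alternative loci, and stray or poorly sequenced fish. Keep loci with roughly 80% or more of the fish called after filtering. Calculate the heterozygous fraction, Ho, and the minor allele frequency among called fish, then score four groups.

- Ho under 0.2 implies AA×AA, so all minor-allele calls are mistakes. Look hardest here.
- Ho of 0.2–0.8 with frequency up to 0.37 implies AA×Aa, so count minor-allele homozygotes and inconsistent parents.
- The same Ho with higher frequency implies Aa×Aa, so count homozygous parents.
- Ho over 0.8 implies AA×aa, so count homozygous fry and heterozygous parents.

GQ 40 means different things in different programs. Try several thresholds, compare each group's errors where the middle groups yield equally many calls, and leave the first group out of your catalogue.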